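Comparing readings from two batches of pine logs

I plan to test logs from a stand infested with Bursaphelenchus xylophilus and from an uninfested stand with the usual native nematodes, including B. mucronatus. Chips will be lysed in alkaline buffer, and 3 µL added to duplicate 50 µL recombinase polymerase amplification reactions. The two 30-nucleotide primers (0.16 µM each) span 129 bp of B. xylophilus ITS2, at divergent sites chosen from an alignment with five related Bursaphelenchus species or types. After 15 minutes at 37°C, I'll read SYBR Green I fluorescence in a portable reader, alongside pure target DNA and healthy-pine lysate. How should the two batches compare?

My first question is whether B. mucronatus could light up the uninfested batch. Recombinase amplification tolerates some mismatches, and SYBR Green reports any double-stranded product, so a cross-reaction would look like a true positive. But both 30-nucleotide primers would have to invade and extend efficiently at sites deliberately chosen to differ among these relatives. ITS2 varies enough to offer such sites, and multiple mismatches, especially near the 3′ ends, strongly impede amplification. I think it unlikely that a relative would approach the target signal within 15 minutes.

I also wonder about background from primer artefacts and pine DNA. It would have to rival the specific product to hide the difference. The low primer concentration and short incubation restrain artefacts, and the healthy-pine lysate shows how much background remains.

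Could alkali or wood extractives suppress real positives? Adding 3 µL to 50 µL dilutes them about seventeenfold into a buffered reaction, and ribosomal ITS2 is present in many copies per nematode. I would expect that to matter mainly for chips containing very few worms.

So I expect logs carrying B. xylophilus to fluoresce clearly above healthy-pine lysate, towards the pure-DNA control, while the uninfested batch stays near the healthy-pine baseline despite its native nematodes. Some logs from the infested stand may read negative because the tree or the sampled wood lacks the nematode. I would read the signal as presence or absence, since endpoint brightness is a poor measure of nematode numbers.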